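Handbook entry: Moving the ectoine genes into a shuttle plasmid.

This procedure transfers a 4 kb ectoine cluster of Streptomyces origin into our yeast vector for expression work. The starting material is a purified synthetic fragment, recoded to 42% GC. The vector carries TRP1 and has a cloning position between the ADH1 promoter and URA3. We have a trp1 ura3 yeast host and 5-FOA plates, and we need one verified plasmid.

Short hooks can fail when yeast must find a rare, GC-rich target in a whole-genome digest. That job favors arms of about 1 kb on either side of the entire promoter-URA3 cassette. Here the insert is pure, plentiful and moderate in GC, so ordinary 50 bp hooks are appropriate.

1. Copy 50 bp from each end of the fragment, preserving order and orientation, so that recombination will close a circle.
2. Place both hooks between the promoter and URA3, with a unique restriction site separating them. Stay within about 130 bp, because reclosed vector must still express URA3.
3. Digest that site to completion, which exposes the hooks for recombination.
4. Transform yeast with the cut vector and a molar excess of fragment. Include a vector-only control to reveal the background.
5. Plate without tryptophan and with 1 mg/ml 5-FOA. This demands the plasmid while killing cells that merely rejoined it.
6. Check both junctions and the interior by PCR, then digest the recovered plasmid, since a damaged URA3 also permits growth.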